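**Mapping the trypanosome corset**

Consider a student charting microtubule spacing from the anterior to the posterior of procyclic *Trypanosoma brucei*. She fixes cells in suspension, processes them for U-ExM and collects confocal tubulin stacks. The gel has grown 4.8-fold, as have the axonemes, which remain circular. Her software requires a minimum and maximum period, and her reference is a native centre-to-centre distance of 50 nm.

Multiplication predicts 240 nm, but she should anticipate roughly 300 nm. Neighbouring structures can enlarge unequally, and the corset appears to expand sixfold while gel, cell length and axonemes stay below fivefold.

The limits must therefore come from the corset itself, especially as the 300 nm estimate is thinly supported. She should Fourier-transform about ten flat, single-layer patches and search 0.8–2 times the prediction, here 190–480 nm. The correct band reproduces the stripes when inverse-transformed. Only then should she narrow the window, centring it on the measured mean and covering the variation along the cell.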